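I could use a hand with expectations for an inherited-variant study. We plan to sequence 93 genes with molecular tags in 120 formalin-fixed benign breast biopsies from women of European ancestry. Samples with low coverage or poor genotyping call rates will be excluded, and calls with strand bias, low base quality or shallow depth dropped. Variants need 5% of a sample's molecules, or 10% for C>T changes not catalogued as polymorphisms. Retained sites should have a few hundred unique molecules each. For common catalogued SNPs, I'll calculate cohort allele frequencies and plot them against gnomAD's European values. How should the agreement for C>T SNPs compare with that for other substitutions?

Common C>T SNPs should agree with gnomAD about as well as the other substitutions do. Expect both sets to lie close to the diagonal, with similar scatter at a given allele frequency and no appreciable offset.

Formalin-associated cytosine deamination produces false C>T calls, or G>A on the opposite strand, so it is reasonable to ask whether filtering them also removes real alleles. Here it should not. The stricter 10% threshold applies only to uncatalogued changes, so every SNP in your plot faces the same 5% cutoff. Inherited variants also sit near 50% of molecules in heterozygotes and near 100% in homozygotes. With 300 unique molecules, a heterozygote gives about 150 variant molecules, with a standard deviation of about 9, against a cutoff of 15. Sampling will essentially never take it below that. The strand, quality and depth filters may remove some calls, but they have little reason to favour one genotype at well-covered sites. Count those failed calls as missing when calculating frequencies.

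Artefacts are also unlikely to inflate the C>T frequencies. Deamination at any one position usually affects a small fraction of molecules, typically around a percent or less in usable samples. It would seldom reach 5% at this depth, and would fall far short of resembling a heterozygote.

Most of the scatter will come from cohort size. With 120 women you sample at most 240 chromosomes, giving a standard error of about 2 percentage points for an allele at 10% and about 3 points for one at 50%. Roughly 95% of SNPs should fall within twice those distances of the reference, with a little extra spread from excluded samples and ancestry differences within Europe. The same limits apply to C>T SNPs and to every other class.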